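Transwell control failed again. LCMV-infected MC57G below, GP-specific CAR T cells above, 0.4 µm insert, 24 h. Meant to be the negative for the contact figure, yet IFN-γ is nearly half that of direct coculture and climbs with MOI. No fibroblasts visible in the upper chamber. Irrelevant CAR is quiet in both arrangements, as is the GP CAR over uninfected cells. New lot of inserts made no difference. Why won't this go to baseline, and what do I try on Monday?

Your likeliest problem is virus crossing the insert. LCMV is roughly 0.1 µm, so GP-bearing virions pass through 0.4 µm pores and could trigger the CAR directly or after binding to cells or the membrane. That fits the MOI dependence and quiet controls. Shed GP1 or GP-bearing vesicles come next. Infection of the T cell preparation is less likely.

On Monday, I would run these with both CARs:

1. Add 0.22 µm filtered supernatant from infected and uninfected MC57G to T cells alone. A GP-specific response confirms transferable antigen.
2. Pellet that supernatant at 100,000 g for 60 to 90 minutes and test both fractions. Activity in the pellet indicates virions or vesicles, while activity left behind suggests soluble GP. If you have purified LCMV, titrate it onto T cells alone for 24 hours too.
3. Test UV-inactivated supernatant and stain the T cells for LCMV NP. Activity that survives UV without NP staining argues against infection.
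4. Repeat the transwell with freshly washed targets, reading intracellular IFN-γ after five hours with brefeldin A for the last four. Much less virus will accumulate, so this is your best chance of a baseline result.

If the signal persists, use GP-transfected MC57G, which make no virions. For the figure, show surface GP staining and target killing, which should still require contact, and report the transwell IFN-γ alongside the supernatant control. Virions may also drive IFN-γ in direct coculture, so that signal alone doesn't establish recognition of infected cells. Don't subtract the transwell value from it, since the two stimuli may not be additive.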